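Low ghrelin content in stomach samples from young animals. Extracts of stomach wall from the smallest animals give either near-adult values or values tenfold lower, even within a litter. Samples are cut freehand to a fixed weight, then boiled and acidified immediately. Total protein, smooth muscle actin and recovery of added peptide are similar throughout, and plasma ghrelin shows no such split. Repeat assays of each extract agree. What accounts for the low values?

The low samples most likely come from the wrong region of the stomach. Ghrelin cells are concentrated in the oxyntic mucosa of the corpus, with far fewer in the antrum and essentially none in the rodent forestomach. In a tiny stomach, a freehand piece of fixed weight can easily cross those boundaries. Protein and smooth muscle actin would look similar because every region has a muscular wall, while the uniform plasma values argue against a real split between animals.

A less likely cause is mucosa being stripped from the fragile wall during rinsing or blotting, though that should also shift actin relative to total protein.

To check, blot any remaining material for the parietal cell proton pump, H,K-ATPase, comparing high and low samples of the same age. It should be scarce in the low ones. As a membrane protein it may not survive into your boiled extracts, so try the pellets or leftover tissue. Alternatively, assay corpus, antrum and forestomach separately from a few animals, with histology to confirm intact mucosa.

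Next time, open the stomach along the lesser curvature, rinse gently, pin it flat and sample the mid corpus by landmarks, letting the weight vary. For the smallest animals, it is simpler to extract the whole stomach and report ghrelin both per stomach and per milligram.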